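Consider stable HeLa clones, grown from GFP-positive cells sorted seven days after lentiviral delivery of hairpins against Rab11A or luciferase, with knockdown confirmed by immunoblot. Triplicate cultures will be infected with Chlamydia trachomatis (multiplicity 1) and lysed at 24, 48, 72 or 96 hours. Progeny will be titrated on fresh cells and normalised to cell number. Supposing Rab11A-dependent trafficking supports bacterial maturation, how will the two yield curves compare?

Your titration responds to elementary bodies that survive harvesting and form inclusions in fresh cells. Reticulate bodies do not score, so a maturation defect should lower the signal even if bacterial replication is normal. The fresh cells have normal Rab11A, and diluted lysate will not transfer meaningful knockdown to them.

Something else could still lower the yield. A clone might take up fewer bacteria or grow differently, and Rab11A itself contributes to cytokinesis. Normalising to cell number handles much of the growth difference, provided you use counts from the time of infection or before lysis sets in. To mimic a severalfold loss, initial infection would have to differ severalfold, which is unlikely with matched inocula and would be obvious from primary inclusion counts at 24 hours. If Rab11A were irrelevant, you would expect roughly overlapping curves, with modest differences between clones that did not track knockdown.

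A real effect could also be hidden. Rab11B or adaptation during cloning might compensate, but this would have to be nearly complete to erase the dependence you are supposing, and partial compensation is more plausible. Timing matters more for the shape of the curves. From roughly 48 to 72 hours, inclusions rupture, released bacteria lose infectivity or are discarded with the medium, and some infect neighbouring cells. Harvest the medium with the cells, and treat the late points as a mixture of production, decay and reinfection.

I would expect the Rab11A curve to lie below the luciferase curve. Both should be low at 24 hours, when few elementary bodies have formed, and then rise steeply, with the cleanest deficit around 48 hours and probably still a gap at 72. By 96 hours the controls may plateau or decline, so the gap could narrow, particularly if maturation is delayed. That would not undermine the earlier reduction in infectious progeny.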